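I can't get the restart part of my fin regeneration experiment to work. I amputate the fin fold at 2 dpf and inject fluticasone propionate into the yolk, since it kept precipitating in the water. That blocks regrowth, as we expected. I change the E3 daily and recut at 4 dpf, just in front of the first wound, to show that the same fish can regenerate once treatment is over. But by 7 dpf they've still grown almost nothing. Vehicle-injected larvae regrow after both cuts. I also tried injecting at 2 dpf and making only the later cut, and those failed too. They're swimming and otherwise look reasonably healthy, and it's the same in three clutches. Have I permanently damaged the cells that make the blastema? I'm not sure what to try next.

Permanent damage is unlikely. Your treatment probably never ended: fluticasone propionate is very lipophilic, so the yolk acts as a depot that E3 changes won't remove. That also explains why the late-only cut failed.

1. Switch to a bath, starting around 1 µM in 0.1% DMSO. Add stock to warm E3 while vortexing. If it precipitates, try 0.1 µM, or use dexamethasone at 50 to 100 µM, which washes out more readily.
2. At 4 dpf, rinse three times and move to fresh dishes before recutting.
3. To confirm lingering activity, measure fkbp5 by qPCR in injected and vehicle larvae at 4 and 7 dpf. Check your washout larvae too.

Suspect lasting damage only if regrowth fails after a cut made once fkbp5 is back to baseline.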